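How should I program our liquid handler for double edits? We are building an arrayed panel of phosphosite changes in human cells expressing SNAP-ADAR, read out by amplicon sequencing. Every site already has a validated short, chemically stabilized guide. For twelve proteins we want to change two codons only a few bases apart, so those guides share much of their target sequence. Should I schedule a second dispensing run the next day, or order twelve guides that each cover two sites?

Start with one run, dispensing both existing guides into the same transfection mix at their validated doses. Both of your options assume that the first guide parks on the transcript and locks out the second. Short SNAP-ADAR guides appear instead to edit and let go. Their modifications protect them from degradation without necessarily keeping them bound, so one transcript can be visited by each in turn.

This has little direct testing behind it, so build a check into the plate. For each pair, add wells containing each guide plus a non-overlapping guide that also recruits the editor, at the same total dose. Block leftover guides with complementary DNA before reverse transcription, then calculate G reads divided by A plus G reads at each position.

If a site suffers only beside its overlapping partner, try staggering or redesign for that pair. If it falls below its validated yield beside any partner, suspect limiting enzyme or delivery and titrate the dose.

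Your readout has a useful advantage. Reads spanning both codons let you count doubly edited molecules directly, which separate percentages for each site cannot do.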